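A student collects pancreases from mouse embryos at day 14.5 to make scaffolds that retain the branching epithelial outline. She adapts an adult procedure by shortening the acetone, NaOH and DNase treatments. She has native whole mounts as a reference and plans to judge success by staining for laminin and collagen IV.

The embryonic age of the tissue is the detail that matters most.

Question 1. Why are shorter treatments insufficient?

The immature matrix is probably too weak to hold itself up without cells. Even brief, dilute alkali can leave a dense mass with broken basement membranes, which still stains for both proteins.

Question 2. What should she do instead?

She should first crosslink the intact organs with fresh 5 mM EDC, a carbodiimide, in 0.1 M MES, pH 4.7, for 5 minutes at room temperature. This secures the matrix while cells still give it shape. She can then use acetone for 30 minutes with one change, 10 mM NaOH until clear (roughly 8 minutes), and about 500 U of DNase I for 30 minutes at 37°C. Every step needs agitation and a water rinse. Three days in PBS with antibiotics complete the preparation.

Question 3. How will she know it worked?

Support for the method is qualitative, so she should image native, crosslinked and uncrosslinked samples together. Good scaffolds have open spaces and unbroken basement membranes, without nuclei, cytoplasm or E-cadherin.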